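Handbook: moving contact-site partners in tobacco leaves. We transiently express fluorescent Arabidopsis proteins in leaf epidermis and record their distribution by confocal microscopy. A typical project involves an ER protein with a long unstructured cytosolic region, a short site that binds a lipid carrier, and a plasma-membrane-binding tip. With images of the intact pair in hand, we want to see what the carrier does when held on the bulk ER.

Fluorescence comes from tagged molecules whether they are functional or clumped. Clipping off the tip may produce clumps: yeast Ist2 treated this way mislocalizes and appears to aggregate, but recovers with a substitute anchor. Long linkers may need both ends secured.

1. Image the clipped protein first, as a comparison. The warning comes from one yeast tether and labs disagree, so check whether it applies.

2. Pilot grafts of the binding site alone onto a dependable ER resident. This approach is untested, but avoids a long free tail.

3. Try ER-side spacers of roughly 20 to 40 residues, since membrane proximity can hinder binding.

4. To test the tip itself, substitute another plasma membrane anchor. This restores contacts, so it cannot provide relocation.

5. Compare with the intact protein and an ER marker, expecting a nuclear ring from grafts. Use null plants where possible, because native copies can mask defects. Redesign if dim signal or stray spots recur.

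6. Test recruitment against a binding-site mutant and assay function independently, because correct localization guarantees neither.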